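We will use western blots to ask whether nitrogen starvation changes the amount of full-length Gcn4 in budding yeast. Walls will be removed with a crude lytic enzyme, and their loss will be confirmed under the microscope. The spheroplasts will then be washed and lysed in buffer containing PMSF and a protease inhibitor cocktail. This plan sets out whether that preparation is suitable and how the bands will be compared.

Inhibitors are a concern in expansion microscopy with minimal proteinase K, where PMSF added during Lallzyme wall digestion leaves fission yeast poorly expanded or distorted. Our samples are destined for a blot, so nothing has to expand, and their walls will be gone before the inhibitors arrive. Proteolysis would simply destroy the protein we want to measure. We will therefore lyse on ice with fresh PMSF and the cocktail, quantify the full-length band within the linear detection range, normalize to total protein, and compare starved with fed cultures.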